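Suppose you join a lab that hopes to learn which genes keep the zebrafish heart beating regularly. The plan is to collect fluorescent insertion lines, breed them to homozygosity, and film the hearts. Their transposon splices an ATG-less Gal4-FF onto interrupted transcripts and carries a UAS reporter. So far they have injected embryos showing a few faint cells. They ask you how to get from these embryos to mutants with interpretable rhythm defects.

Every molecule of Gal4 in such a fish is attached to a piece of another protein and made only as fast as that gene allows. A gentle activator probably cannot overcome both handicaps. So before we discuss heartbeats, those faint cells should worry us, because this lab could spend months and have no lines to breed.

You may object that Gal4-VP16 is toxic and would muddle the phenotypes. It is toxic when overexpressed, but even bright fusion lines have looked overtly normal. Make it your starting choice. The evidence covers only one backbone, so inject both versions on the same morning and view them on day three without touching the camera settings. If Gal4-FF is dimmer, abandon it.

Then rear the brightest quarter or so of the Gal4-VP16 embryos. Cross the adults to a UAS tester of a second color and keep lines that light both reporters. Confirm an in-frame fusion, and measure normal transcript in homozygotes, since up to about a third can remain. Now you can interpret your movies.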